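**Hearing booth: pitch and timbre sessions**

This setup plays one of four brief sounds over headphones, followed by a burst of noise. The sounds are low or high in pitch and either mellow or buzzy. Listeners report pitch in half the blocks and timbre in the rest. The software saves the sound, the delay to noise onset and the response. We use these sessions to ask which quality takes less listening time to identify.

Make the four sounds equally detectable before comparing judgements. At equal playback levels, the noise may swallow both mellow sounds. Hearing only noise then points to "mellow", which flatters timbre and does nothing for pitch.

1. **Start with sound/no-sound trials.** Omit the target on half, keep the noise, and interleave all sounds at delays spanning chance to ceiling. Check that no click or timing cue betrays a target. Pooled identification scores cannot show which sounds go unheard.
2. **Score sounds separately.** For each listener and delay, take d′ = z(hit rate) − z(false-alarm rate), using the shared noise-only trials, and bootstrap confidence intervals. This separates sensitivity from willingness to say yes.
3. **Compare at middle delays.** The extremes make all sounds look alike. Watch for poorly heard sounds that share an answer.
4. **Adjust individual levels or the noise spectrum, then retest.** This step removes the clue. For equally frequent categories heard with probabilities a and b, guessing the first on a proportion c of unheard trials adds (c − 0.5)(b − a)/2. Continue until that is small relative to the effect sought.
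5. **Freeze each sound's settings for both judgements.** Choose shared delays that avoid floor and ceiling, so a real difference can show.
6. **Keep a detection block and tabulate errors by sound.** The match may drift with practice.
7. **Test the competing explanations per listener.** Model hearing as s = 1 − exp(−(delay/α)^β) and accuracy as s + (1 − s)g, with g the task's chance of guessing that sound's correct answer. Share β, and fit noise-only trials with their own curve. Use AICc to compare an α for each sound with an α for each task. If the former wins, audibility may explain the gap.

The reasoning comes from limited visual work, and matching has not been validated, so compare results before and after it. Equal audibility does not equate pitch and timbre cues, and U-shaped masking needs a different curve.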